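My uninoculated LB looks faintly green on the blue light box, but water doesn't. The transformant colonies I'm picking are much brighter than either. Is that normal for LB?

Yes, that's normal. LB contains riboflavin and other fluorescent compounds, mostly from the yeast extract, which glow faintly yellow-green under blue light. Water has none, so it stays dark. Since your colonies are much brighter than the background, carry on picking.

- For borderline colonies, compare with untransformed cells on similar agar, since E. coli has a little fluorescence of its own.
- To judge a liquid culture by eye, spin down 1 mL and look at the pellet through the amber filter.
- If you later measure fluorescence in a plate reader, subtract an LB blank from the same batch. For weak signals, resuspend the cells in PBS or grow them in M9 to lower the background.

As long as the uninoculated LB is clear, the glow is no reason to suspect contamination.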